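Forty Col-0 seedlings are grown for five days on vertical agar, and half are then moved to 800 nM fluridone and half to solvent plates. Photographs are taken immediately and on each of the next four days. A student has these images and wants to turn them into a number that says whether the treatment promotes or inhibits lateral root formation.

Start with how each root was built. A length P existed at transfer, and a length N grew afterwards. If these carry A and B emerged laterals, then:

Total number = A + B

Whole-root density = (A + B)/(P + N)

Fluridone changes three terms. It raises A, apparently because established tissue experiences a temporary auxin surge. It lowers B, the count on tissue formed during treatment. It also shortens N.

It follows that the total can stay level when the gain in A matches the loss in B. Density can climb through either a larger A or a smaller N, so a rise cannot simply be blamed on length. Counting B alone discards the induction.

The terms must therefore be measured individually. Locate the tip in the first photograph, and count above and below that point daily. On day three or four, compare A with control A and B with control B, reporting P and N alongside. Because A has no denominator, shortening cannot explain its increase. The student needs two numbers, one for each zone.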